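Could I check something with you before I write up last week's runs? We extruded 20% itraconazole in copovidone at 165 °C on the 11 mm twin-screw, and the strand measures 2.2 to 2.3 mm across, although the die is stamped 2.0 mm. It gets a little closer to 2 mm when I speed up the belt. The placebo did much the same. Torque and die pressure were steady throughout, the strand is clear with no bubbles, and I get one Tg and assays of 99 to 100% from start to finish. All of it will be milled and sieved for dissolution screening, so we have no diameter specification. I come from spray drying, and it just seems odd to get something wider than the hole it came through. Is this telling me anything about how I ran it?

No, nothing here suggests you ran it wrongly. This is die swell, which is normal for polymer melts. The chains are stretched as they squeeze into the die and recoil as they leave, so the strand gets shorter and fatter. Your 10 to 15% increase is unremarkable.

The rest of your observations fit a healthy run:

1. The placebo swells similarly, so the effect comes from the polymer.
2. A faster belt draws the strand down while it is still soft, which is the usual way to adjust diameter.
3. Steady torque and die pressure indicate stable feeding and flow.
4. The absence of bubbles argues against expansion from moisture.
5. A clear strand with one Tg is consistent with a well-mixed amorphous dispersion, and the assays show that drug content held throughout.

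Since you are milling it all, I would keep the same settings. If you ever need a particular diameter, adjust the belt first. Lower throughput, a slightly warmer die or a longer die land would also reduce the swell.

For the write-up, you could say: "Clear, bubble-free strands of 2.2 to 2.3 mm diameter were obtained from a 2.0 mm die, consistent with normal die swell, which was also seen with the placebo." Record the belt speed alongside the feed rate and screw speed.

For dissolution screening, use the same sieve cut for every batch. Milled extrudate is usually denser and coarser than the spray-dried powder you are used to, so it may dissolve at a different rate even at the same composition.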